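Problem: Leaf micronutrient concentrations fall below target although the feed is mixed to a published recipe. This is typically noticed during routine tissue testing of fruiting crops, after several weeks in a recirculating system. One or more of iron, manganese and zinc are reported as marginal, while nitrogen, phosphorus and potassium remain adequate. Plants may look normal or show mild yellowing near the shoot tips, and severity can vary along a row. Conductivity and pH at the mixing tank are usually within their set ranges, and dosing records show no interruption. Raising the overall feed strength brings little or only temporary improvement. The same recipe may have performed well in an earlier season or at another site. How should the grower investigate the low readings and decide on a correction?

The likeliest cause is that pH at the roots is higher than at the tank, making these metals less available. Start by measuring pH in the root zone and drainage beside good and poor plants. Then have fresh feed, far-end dripper solution and drainage analyzed, and work through these possibilities.

1. Root-zone pH above about 6.5 points to poor availability. Bring it to 5.5 to 6.0 by acidifying to remove excess bicarbonate and supplying 5 to 10% of nitrogen as ammonium. More risks blossom-end rot. Replace iron EDTA with DTPA, or EDDHA above pH 7.
2. Low metals in the loop despite normal conductivity suggest that accumulated salts are suppressing dosing. Replace part of the solution and raise only the deficient elements by about 25%.
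3. A drop between tank and dripper suggests losses in treatment, since UV and oxidants damage chelates. Dose downstream. If fresh feed is already low, check the stocks for sediment or excess acid.
4. Brown roots or uneven dripper output point to impaired uptake. Restore flow and aeration, and test for Pythium.

Retest washed young leaves of a consistent age after two to three weeks. If yellowing persists, try a labeled foliar spray of each metal on separate plants to see which helps. If plants look and yield normally, confirm that the targets fit the crop stage before adding more.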